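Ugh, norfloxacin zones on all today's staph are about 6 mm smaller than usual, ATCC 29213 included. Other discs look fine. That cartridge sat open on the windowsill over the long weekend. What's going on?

Those discs have almost certainly lost potency. Norfloxacin is light sensitive, and an open cartridge on a windowsill gets damp and warm as well. With the control down by the same amount and the other discs normal, there's no reason to blame your agar or inoculum.

Bin the cartridge and void today's norfloxacin results, along with any others from it since the weekend. Don't add 6 mm back. Weak discs make isolates look falsely resistant, so hold any fluoroquinolone results based on the screen and correct any that have gone out. The other drugs can be reported if their controls are in range.

Repeat the isolates and ATCC 29213 with an unopened cartridge, letting it reach room temperature first so moisture doesn't condense on the discs. With EUCAST 10 µg discs, the control should read 18 to 24 mm, with a target of 21. If you want proof for the QC log, put one old disc on the control plate before discarding the rest. For anything urgent, set up levofloxacin directly at the same time.

Should the fresh discs also read small, try another lot and check how the stock was stored. Otherwise, just keep working cartridges sealed with desiccant in the fridge, and replace any others that shared the windowsill.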